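Can a real positive fail the standard test for one?

Prion protein is usually recognised by surviving protease digestion as a smaller band. Dried onto steel, it can survive without shrinking, possibly because attachment shields it. Insisting on the smaller band therefore misses real contamination.

Drug-binding sites tagged by a light-activated mimic are usually accepted only if excess drug blocks tagging. With weak, greasy drugs, real sites can stay tagged, possibly because the mimic binds more tightly. Both rules require something that some true cases lack.

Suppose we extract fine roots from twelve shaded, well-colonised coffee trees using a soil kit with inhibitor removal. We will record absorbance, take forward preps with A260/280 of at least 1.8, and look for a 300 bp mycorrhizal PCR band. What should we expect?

An indirect entry requirement again threatens to exclude a whole class of good material.

| Part | Prions | Drug sites | Roots |
|---|---|---|---|
| Requirement | Smaller band | Blocked tagging | High ratio |
| Casualty | Steel-bound protein | Unblocked real site | Amplifiable extract |

Expect most or all preps to be rejected needlessly. Limited evidence shows that these kit extracts amplify at A260/280 near 1.1 and A260/230 near 0.3, whereas CTAB extracts with slightly higher ratios can fail.

Let a trial PCR decide. Dilute every kit prep to a nominal 20 ng/µL, even from an inflated reading, amplify 2 µL in 25 µL, and accept a distinct 300 bp band beside a blank no-template control.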